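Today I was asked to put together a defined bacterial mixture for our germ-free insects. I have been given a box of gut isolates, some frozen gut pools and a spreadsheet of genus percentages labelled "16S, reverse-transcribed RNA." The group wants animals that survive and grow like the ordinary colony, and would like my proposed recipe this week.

A recipe copied from that spreadsheet could oversupply one strain, possibly one that is not even the most numerous in the gut. Cells differ in rRNA content, and badly proportioned symbionts can be worse than none.

I will sequence 16S from the pools' DNA instead. Each member's mean abundance over the chosen members' total gives its fraction of the mix, with all suspensions at equal viable density.

Since this has not held uniformly across labs, I will check survival and weight against both germ-free insects and those given the natural community.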